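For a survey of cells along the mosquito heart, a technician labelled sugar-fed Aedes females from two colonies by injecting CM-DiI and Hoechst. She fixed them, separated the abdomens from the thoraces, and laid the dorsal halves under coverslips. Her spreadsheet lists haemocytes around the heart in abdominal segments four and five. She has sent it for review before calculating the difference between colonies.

Mounting the dissected dorsal wall is standard, and its weakness is that ruptured flight muscle becomes stained with CM-DiI and obscures haemocytes beside it. Had she been scoring the thorax or first abdominal segment, I would have asked for counts through the cuticle of whole animals. Segments four and five, however, lie well behind those muscles, so that source of undercounting does not apply. Dissection is the normal choice for the mid-abdomen. She can calculate the colony difference from the spreadsheet as it stands, with no need for new imaging.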